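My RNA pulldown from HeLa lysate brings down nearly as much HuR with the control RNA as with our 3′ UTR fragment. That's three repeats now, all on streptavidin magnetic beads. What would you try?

I'd suspect the control RNA first, since HuR binds even short U-rich stretches, including those in antisense or vector sequence. Check for these, then run beads without RNA alongside both baits.

- If the bare beads are clean, switch to a length-matched, U-poor control or your fragment with its U tracts disrupted. Excess bait also hides specificity, so try 5, 15 and 50 pmol per 500 µg of lysate, with 0.1 mg/mL tRNA and 300 mM KCl washes.
- If they bring down HuR, block with BSA and tRNA, preclear the lysate for an hour and include 0.1% NP-40.

Change tubes before eluting, and include the c-fos ARE as a positive control. If only that enriches, your fragment may bind weakly, so check the endogenous transcript by HuR RIP-qPCR.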